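Two aspartates do the cutting in certain proteases that work inside membranes. Mutate either, and a partner protein that the protease normally keeps abundant can lose that benefit. Apparently cutting was responsible. But those residues also help bind and protect the uncut partner, and a different mutation can stop cutting while leaving protection intact.

Now take the enzyme that joins isoleucine to its transfer RNA. A mutation meant to abolish error correction can make the joining itself several times slower, for unknown reasons. In both cases, you aim at one activity, hit another as well, and risk charging the whole bill to the first.

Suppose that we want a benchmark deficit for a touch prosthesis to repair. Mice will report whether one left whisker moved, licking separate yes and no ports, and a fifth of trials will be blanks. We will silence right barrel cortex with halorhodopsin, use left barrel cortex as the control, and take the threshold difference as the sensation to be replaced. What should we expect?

Sensation corresponds to cutting or error correction: it is what we aim at. What else might we hit? Each hemisphere feeds circuits that compete with their opposite numbers, and silencing one probably tips that contest.

Enzymes cannot tell us the direction. That comes from whisker physiology, where contralateral silencing can produce fewer "yes" reports and ipsilateral silencing more, even with no stimulus. So be prepared for a large threshold difference that is mostly bias. Our prosthesis could then appear to restore touch merely by encouraging "yes".

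Laboratories have had mixed results, so test this before fixing the benchmark. Instead of seeking a subtler mutation, we restore symmetry. Silence the right side, the left side and both together, with the same light per site, and compare each with laser-off. Check that the opposing shifts in false alarms cancel with both silenced. If so, use the surviving loss of psychometric slope as the benchmark, and plan enough animals to measure a small one.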